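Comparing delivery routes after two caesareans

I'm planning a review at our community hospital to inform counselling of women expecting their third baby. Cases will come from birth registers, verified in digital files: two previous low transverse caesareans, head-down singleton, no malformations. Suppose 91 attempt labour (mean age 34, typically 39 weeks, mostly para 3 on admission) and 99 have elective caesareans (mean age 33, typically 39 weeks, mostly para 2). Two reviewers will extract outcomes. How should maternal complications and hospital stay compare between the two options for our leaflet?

These groups won't give a fair comparison for your leaflet, because they will probably make labour look safer than it is for your readers.

A woman who is para 3 on admission after two caesareans has ordinarily also delivered vaginally. Women expecting their third baby after two caesareans have not. Previous vaginal birth is among the strongest predictors of successful labour after caesarean and is associated with less uterine rupture. Most of your labour group have that advantage, while most of your elective group and your readers lack it. Similar ages and gestations don't compensate for this.

Successful vaginal birth generally brings the shortest stay and fewest complications, while emergency caesarean brings the most. Your labour group may therefore show shorter stays and similar or fewer complications, but that benefit could shrink or reverse for your readers.

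Check delivery histories and compare only women with no previous vaginal birth, by planned route, counting emergency caesareans under labour. Too few will remain to estimate rupture or hysterectomy reliably, so use national guidance for those risks.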